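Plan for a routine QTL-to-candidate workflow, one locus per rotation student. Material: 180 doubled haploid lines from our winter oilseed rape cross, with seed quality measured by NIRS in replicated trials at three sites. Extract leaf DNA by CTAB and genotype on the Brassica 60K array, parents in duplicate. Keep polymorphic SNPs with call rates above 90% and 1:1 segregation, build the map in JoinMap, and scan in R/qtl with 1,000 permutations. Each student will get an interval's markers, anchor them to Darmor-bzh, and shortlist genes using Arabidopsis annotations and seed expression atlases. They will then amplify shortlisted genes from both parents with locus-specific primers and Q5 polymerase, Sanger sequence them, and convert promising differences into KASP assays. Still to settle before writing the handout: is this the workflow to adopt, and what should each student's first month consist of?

For detecting moderate or large seed quality QTL, 180 doubled haploids at three sites should be adequate. NIRS suits the usual oil, protein and glucosinolate traits, CTAB DNA suits the array, and permutations give an appropriate threshold. Co-amplification of the A and C genome copies is a real hazard, but your locus-specific primers address it.

What concerns me is the assumption that both parents carry the same genes, differing only in sequence. Oilseed rape frequently has deletions and homoeologous exchanges, in which a segment of one subgenome replaces its counterpart, and these can affect seed quality through gene dosage. If one parent lacks a segment, its SNPs may fail in that parent and in roughly half the lines. Your 90% call rate filter would discard exactly those markers, even though their failures segregate 1:1.

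Flanking markers would probably still detect the QTL, so the map could look sound. The damage would come later, when a student treats a missing gene as a failed PCR, or sequences a duplicated gene without seeing its extra copy. Any nearby SNP could then yield a KASP assay that tracks the trait through linkage and appears to support the wrong candidate. Darmor-bzh cannot settle this, because its structure may differ from both parents.

I would adopt the workflow with two changes. First, before assigning loci, recover SNPs that fail in both duplicates of one parent and about half the lines, and map them as presence/absence markers, trusting runs of neighbours that fail together. Second, make a structural check the core of each student's first month. They would spend week one anchoring markers, week two examining missing calls and array intensities across the interval and its homoeologue, and week three testing suspected losses or gains by copy-specific qPCR. Week four would go to shortlisting genes and designing primers accordingly. I am confident the present filter risks hiding structural variants, though I cannot say how many of your loci involve one.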